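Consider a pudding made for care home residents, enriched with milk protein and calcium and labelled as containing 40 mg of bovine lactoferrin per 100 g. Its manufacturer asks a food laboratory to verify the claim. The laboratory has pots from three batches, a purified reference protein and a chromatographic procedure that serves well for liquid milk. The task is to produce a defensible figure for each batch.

The added calcium deserves attention, because multivalent metals inhibit the binding of lactoferrin to the heparin used for cleanup. The pudding may also retain the protein during extraction. Standards injected directly suffer neither loss, so an excellent calibration can accompany a low answer.

Begin by measuring recovery in the pudding itself. Prepare unspiked portions and portions spiked at levels spanning the claim. Homogenise each in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and pool the aqueous layers. Load onto heparin, wash, and elute with buffer containing 1 M NaCl. Separate on a wide-pore C4 column with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Measure at 280 nm against 10–250 µg/mL standards, requiring r² of at least 0.995.

Content in mg/100 g equals C × V × D / (10 × m), where C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is sample mass in grams. Percentage recovery is the difference between spiked and unspiked results, divided by the addition and multiplied by 100.

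Plain phosphate often achieves 90% or better. Where it does not, prepare fresh phosphate containing 2 M urea to loosen matrix interactions, 80 mM NaCl to suppress electrostatic sticking, 4 mM EDTA to sequester metals and 0.16% Tween 20, which probably limits hydrophobic association. Adjust to pH 6.0 last, since this mixture recovers less as it approaches pH 8. Capture survives the urea, and the additives achieve more together than separate tests would suggest. Below 100 mg/100 g, as here, consider two or three extractions even with additives.

Experience varies between laboratories, and support for this mixture is narrow, so verify standard binding and pudding recovery in it. Report heparin-binding lactoferrin, since a fresh spike cannot show whether protein denatured by cooking is recovered.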